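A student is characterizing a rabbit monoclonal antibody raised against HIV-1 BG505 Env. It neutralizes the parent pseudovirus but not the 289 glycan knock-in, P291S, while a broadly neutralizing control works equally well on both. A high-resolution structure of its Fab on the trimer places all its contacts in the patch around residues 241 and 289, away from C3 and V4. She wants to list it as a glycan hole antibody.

**1. P291S escape is usually read as hole specificity. When does that fail?**

It fails when the footprint is unknown, because P291S also blocks C3/V4 antibodies. Such samples need separate 241, 289 and 465 knock-ins, interpreted together with C3/V4 mutants.

**2. Could a C3/V4 antibody explain her result?**

No. Her sample contains a single antibody, and its structure already shows that it binds the hole without touching C3 or V4.

**3. What should she record?**

She should list it as hole-directed, citing the escape and the structure. She needs no additional mutants.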